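An immunologist might assume that macaques will reject a partly mouse antibody delivered by gene therapy, since HIV antibodies delivered that way often vanish within weeks. Yet such a hybrid can work for months. The HIV antibodies may be poor guides because they are unusually heavily mutated. An expectation learned from one group carries that group's peculiarities into predictions about the next.

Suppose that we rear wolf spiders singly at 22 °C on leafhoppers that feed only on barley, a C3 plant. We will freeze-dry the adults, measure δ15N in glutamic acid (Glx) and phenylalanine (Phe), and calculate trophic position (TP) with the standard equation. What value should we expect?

The equation's step size was learned from other animals, so it will make any newcomer seem to behave as they do. It assumes that each feeding step widens the Glx−Phe difference by about 7.6‰. Just as HIV antibodies can overpredict rejection, those animals overpredict spider enrichment. Expect about 2.25, nearly a herbivore's score, although the true position is 3.

Spiders appear to add only about 1.9‰, a figure resting on limited feeding evidence. Their step needs its own term, while the leafhoppers keep the ordinary one:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64

Here β, the difference in the producers, is −8.4‰. Our spiders should show about −8.4 + 7.64 + 1.89 = 1.13‰, which this equation converts to 3, restoring the missing 0.75.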